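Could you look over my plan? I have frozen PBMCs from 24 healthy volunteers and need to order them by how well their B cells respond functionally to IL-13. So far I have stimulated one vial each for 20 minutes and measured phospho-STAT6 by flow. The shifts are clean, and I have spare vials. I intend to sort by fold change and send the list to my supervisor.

Sorting by phospho-STAT6 is customary, but it can flatter weak responders. People express differing amounts of a truncated IL-13Rα1 that supports STAT6 phosphorylation while suppressing later gene induction.

Use your spare vials to culture negatively selected B cells with and without 20 ng/mL IL-13 for 24 hours. Rank on the percentage of live B cells expressing CD23 in the treated well minus that in the untreated well. Fresh cells make a poor baseline because CD23 falls in culture. Keep phospho-STAT6 as a secondary measurement and, since donor evidence is limited, retest your extremes.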